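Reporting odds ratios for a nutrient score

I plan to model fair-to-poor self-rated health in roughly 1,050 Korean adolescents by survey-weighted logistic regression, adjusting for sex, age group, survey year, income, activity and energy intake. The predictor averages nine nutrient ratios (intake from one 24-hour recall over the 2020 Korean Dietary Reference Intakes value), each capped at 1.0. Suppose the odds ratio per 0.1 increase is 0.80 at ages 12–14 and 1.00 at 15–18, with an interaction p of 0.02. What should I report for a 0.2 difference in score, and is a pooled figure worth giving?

Report odds ratios of 0.64 at ages 12–14 and 1.00 at 15–18 for a 0.2 higher score. That means 36% lower odds of fair-to-poor health in the younger group and no estimated association in the older one. A pooled figure deserves only a secondary mention.

Doubling the increment doubles the log odds ratio, so square each estimate and its confidence limits. The interaction p stays at 0.02. With similarly informative groups, pooling would give roughly 0.8 per 0.2, which describes neither well.

Because the denominators are age-specific, I considered whether using the 2025 reference values could change this contrast. Revising one recommendation by 10% would move a score by roughly 0.01 at most, and not at all for anyone who stays above the cap. Even several such revisions would shift teenagers of the same age and sex largely together, which could hardly turn 0.80 into 1.00. Name the 2020 edition in your methods, and lead with the two age-specific estimates, their intervals and the interaction test.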